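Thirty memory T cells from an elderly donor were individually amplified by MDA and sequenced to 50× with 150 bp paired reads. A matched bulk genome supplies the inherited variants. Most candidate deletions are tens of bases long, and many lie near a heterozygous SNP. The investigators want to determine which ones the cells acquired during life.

With reads this short, a junction often falls near a read's end, where the aligner may fail to clip it. The calling rules follow from that.

A true deletion removes its haplotype's only intact template, whereas an amplification chimera coexists with intact copies. Ideally, then, one reference read on that haplotype would expose a chimera. But clipping and mapping mistakes create such reads at nearly a third of true deletions. We therefore relabel reads against the junction consensus and excuse one remaining conflict. These mistakes do not justify deletion reads on the opposite haplotype, so we allow none.

More chimeras now survive, mostly with little support. After removing germline events, define T(c) as candidates with c supporters per position with c phaseable reads, starting at two. Real deletions predate amplification and contribute a constant, while errors decline:

T(c) = k1 + E(c), where E(c) = k2·exp(−k3(c−2)).

Amplification varies, so fit each cell separately with nonnegative parameters, discarding failed or nondecaying fits. Summed from a threshold upward, ΣE/ΣT estimates the false fraction. Use the first threshold that brings it below 0.1.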